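A number can separate two groups for a reason unrelated to its name. Take "timing variability" in mice learning to blink at a cue. A sensitive detector also counts stray eyelid movements, which form a larger fraction of the record in animals that seldom respond. Those mice look erratic even if their learned blinks are punctual.

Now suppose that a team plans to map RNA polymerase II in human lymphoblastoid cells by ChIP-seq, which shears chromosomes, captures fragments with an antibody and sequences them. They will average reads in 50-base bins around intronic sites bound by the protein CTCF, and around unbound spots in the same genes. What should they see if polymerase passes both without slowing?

Like the mice, the two groups differ in a background quantity that enters the count. Here it is the supply of fragments, and its direction has to be learned by measurement. Such CTCF sites can yield two to three times more DNA before capture, probably because they are loosely packed. The team may well see a peak and mistake it for a traffic jam, even if unbound spots and a nonspecific antibody give flat lines and uneven read mapping is corrected.

They should sequence the starting material, called input, to similar depth, and test whether captured reads per input read differ between the groups. With no slowing, the ratios should match. An excess would call for checking that input hasn't dipped, and then for independent confirmation, such as a matching peak of newly made RNA.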